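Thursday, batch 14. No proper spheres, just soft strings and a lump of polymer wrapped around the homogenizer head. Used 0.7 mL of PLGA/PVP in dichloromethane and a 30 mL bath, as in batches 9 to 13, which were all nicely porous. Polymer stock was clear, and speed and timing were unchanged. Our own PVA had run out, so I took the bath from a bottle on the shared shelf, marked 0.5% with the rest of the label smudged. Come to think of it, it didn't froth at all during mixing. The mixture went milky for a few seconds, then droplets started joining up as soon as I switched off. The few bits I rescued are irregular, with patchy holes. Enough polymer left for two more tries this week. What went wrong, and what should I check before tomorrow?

The bath is almost certainly the problem, with little or no working PVA in it. It's the one thing you changed, PVA at 0.5% normally froths under a homogenizer, and droplets that form and then merge as soon as mixing stops have no stabilizer protecting them. The bottle may have held something else at 0.5%, such as PVP or a salt. Less likely, it was PVA that was badly dissolved, overdiluted or a poorly stabilizing, fully hydrolyzed grade. The patchy holes follow from the collapse, so leave the formulation alone.

Before tomorrow, I'd do this:

1. Make fresh PVA today, matching the concentration and grade from batches 9 to 13. If you have to borrow powder and can't match it, 87 to 89% hydrolyzed, around 30 to 70 kDa, is a common choice. Sprinkle it into stirred cold water, heat to about 80 to 90 °C until clear, cool, and top up to volume.
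2. Shake a few mL of the fresh solution and the shelf solution in separate vials. Lasting foam in only the fresh one supports the diagnosis.
3. Run a blank with 0.7 mL of plain dichloromethane in 30 mL of the new bath at your usual settings. It should stay milky for several minutes after you switch off. Settling is fine, but rapid merging into a clear pool isn't. This costs no polymer.
4. Clean the homogenizer head in dichloromethane, taking it apart if possible, then rinse with ethanol and water. Leftover polymer will snag the next batch.

If the blank holds, run one batch exactly as before with the bath at room temperature, and check a drop under the microscope for separate round droplets. If the blank fails, try 1% PVA in clean glassware or another lot of powder before using any polymer. Save your last portion until you've seen the first result, and flag that shelf bottle so nobody else gets caught.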